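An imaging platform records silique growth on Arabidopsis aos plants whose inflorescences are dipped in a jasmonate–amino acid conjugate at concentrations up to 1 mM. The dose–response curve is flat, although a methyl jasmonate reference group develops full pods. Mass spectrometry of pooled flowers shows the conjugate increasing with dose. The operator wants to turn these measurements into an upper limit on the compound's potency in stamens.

The dose axis describes the dipping solution, whereas the response begins in anthers enclosed within buds. Let C be the applied concentration, d the fraction of that concentration attained in responsive anthers, and a the intrinsic potency. In a simple model, pods form when a × d × C exceeds a threshold T.

A flat curve then gives only a < T/(d × Cmax). As d approaches zero, this limit disappears.

Methyl jasmonate is volatile and has its own d. Pooled flowers cannot supply d either, since they include sepals, petals and surface residue. What is needed is a similar compound with high a, namely JA-Ile. Yet sprayed JA-Ile essentially fails, and neither dipping nor a higher dose can be assumed to help. Low d is the inferred explanation and has not been measured directly.

The procedure follows from this.

1. Dip at least six plants in JA-Ile on the candidate's schedule.
2. If they stay sterile, report no potency limit and pilot another route.
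3. Once JA-Ile rescues reproducibly, repeat the series identically with both conjugates. Even then, the comparison measures a × d.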